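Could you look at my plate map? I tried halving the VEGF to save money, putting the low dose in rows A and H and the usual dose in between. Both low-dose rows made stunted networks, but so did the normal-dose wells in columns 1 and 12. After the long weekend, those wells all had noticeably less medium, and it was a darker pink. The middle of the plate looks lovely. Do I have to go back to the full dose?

Not yet, because this looks like edge evaporation. Lower volume and darker medium point to drying, and your full-dose edge wells suffered too. Since every low-dose well was on the edge, you can't tell whether halving the VEGF mattered.

For the repeat:

1. Fill the outer wells with 200 µL of sterile PBS and use only the inner 60.
2. Randomise full and half doses across those, with at least six wells each.
3. Top up the incubator's water tray, keep the plate away from the door, and feed 200 µL just before long weekends.

If half dose matches on network area and branching in two runs, switch. If it falls short, try three-quarters. Keep a weekend gap in the test, since that's when VEGF is likeliest to run low.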